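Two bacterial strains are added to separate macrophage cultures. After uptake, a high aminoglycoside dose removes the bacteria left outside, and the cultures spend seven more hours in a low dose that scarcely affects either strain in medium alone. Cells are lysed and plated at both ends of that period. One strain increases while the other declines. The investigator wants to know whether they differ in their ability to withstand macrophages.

Counts like these arise from bacterial multiplication, killing by the host cell, and the action of any antibiotic that enters by pinocytosis.

**1. Why might the strains withstand macrophages equally well?**

Hours of exposure can let the drug act inside cells, where it costs the more sensitive strain more. That alone can create the difference. A dose's weak effect in plain medium does not show that it is harmless within a macrophage.

**2. How should the comparison be made?**

Apply the lowest dose that completely kills both strains in medium within one to two hours. Wash three times, plate baseline lysates, and continue without any antibiotics. Calculate survival as final colony count divided by baseline colony count. No safe maintenance dose is established, so measure its effect in parallel wells. Distrust a gap that requires the drug and tracks sensitivity.

**3. How can growth outside the cells be detected?**

Plate supernatants after washing, at intervals, and before final lysis. Their counts per well should be small relative to the lysates. If they are substantial, improve the kill and washes, replace the medium periodically, or stop sooner.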